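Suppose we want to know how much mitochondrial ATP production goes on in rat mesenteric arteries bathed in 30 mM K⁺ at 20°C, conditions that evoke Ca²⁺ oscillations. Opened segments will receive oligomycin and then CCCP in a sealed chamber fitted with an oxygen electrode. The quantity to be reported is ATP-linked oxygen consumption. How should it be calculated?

Initial oxygen uptake is B = A + L + N, the sum of ATP-linked, leak and nonmitochondrial consumption. Blocking the synthase removes A, leaving approximately O = L + N. Hence A ≈ B − O.

Oligomycin misleads when silenced oscillations are blamed on ATP loss, because it suppresses them at least partly through reactive oxygen species. That finding varies between labs and needs checking locally in such experiments. Here the readout is oxygen, which follows synthase blockade whatever silences the oscillations. Subtract the steady oligomycin rate from baseline as usual.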